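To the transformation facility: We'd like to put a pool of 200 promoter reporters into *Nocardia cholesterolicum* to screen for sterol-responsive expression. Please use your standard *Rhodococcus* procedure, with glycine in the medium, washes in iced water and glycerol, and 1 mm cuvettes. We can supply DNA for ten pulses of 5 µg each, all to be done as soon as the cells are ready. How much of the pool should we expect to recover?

Thanks for the details. People usually worry about competence lost in the freezer, but your cells will never be stored. What catches our attention is that a routine suited to one organism would be applied to another without anyone seeing how it suspends. Cells that aggregate during preparation are probably partly hidden from the next treatment, so a dense sample may contain rather few accessible cells.

With your species, iced washes can cause heavy clumping, and plasmid and pulse probably reach the clumps poorly. You might recover only a small part of the pool. Responsive promoters would then be missed simply because they never entered a cell.

We suggest changing the washes to room temperature, which in this species can lessen clumping and greatly raise colony numbers. The support is one strain's behaviour, and yields remain modest, so we can't promise full coverage. We would grow 100 mL to an OD600 of about 1.2, harvest without icing, and wash three times in room-temperature deionized water and once in room-temperature 10% glycerol, spinning at 2,400 × g for 10 minutes. After checking dispersion at each step, we would resuspend in 0.75 mL, move the cells to ice and use them immediately. Let us run one pulse that way and count the colonies before you commit the remaining DNA.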